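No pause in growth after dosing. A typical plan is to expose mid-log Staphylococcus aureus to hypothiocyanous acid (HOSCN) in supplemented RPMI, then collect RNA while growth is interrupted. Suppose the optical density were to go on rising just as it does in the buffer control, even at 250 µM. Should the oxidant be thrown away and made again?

Look at the medium first, because a good stock can give exactly this result. For mid-log strain COL, single doses up to 250 µM cause no notable delay in RPMI containing 0.75 µM FeCl2 and 2 mM glutamine. In LB, expect a stall of about an hour at 135 µM and two hours at 250 µM, followed by normal growth. Why the media differ is unknown. Uninterrupted growth in RPMI neither establishes resistance nor excludes a transcriptional response.

To obtain the pause, grow three independent cultures in LB to an OD540 of 0.5 and divide each in two. Give one half 176 µM freshly prepared, enzyme-free, quantified HOSCN and the other an equal volume of buffer. Take RNA at 30 minutes and keep reading density for about four hours. Before sequencing, verify that viable counts have not dropped and that merA is induced. With another strain or density, titrate 0, 94, 136, 176 and 250 µM to find a recoverable delay that outlasts sampling.

Move the experiment to LB, and suspect the preparation only if those cultures also fail to stall.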